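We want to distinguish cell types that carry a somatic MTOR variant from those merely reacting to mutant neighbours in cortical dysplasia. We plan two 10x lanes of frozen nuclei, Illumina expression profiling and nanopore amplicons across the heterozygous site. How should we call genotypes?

You'll be testing thousands of mostly normal objects for a deviation, so infrequent artifacts can outnumber true finds. Crystallographers meet this when protein loops that vary between crystals get scored as bound compounds.

Your false hits would be non-carrier nuclei assigned mutant molecules, perhaps through PCR chimeras or tag errors. Barcode matching can overcall even after consensus, making a bystander population look like a carrier.

Alongside those permissive calls, make a strict set that accepts a molecule only if its barcode and molecular identifier (UMI) occur together in the Illumina MTOR reads. Use this alone to identify carrier types, and don't declare poorly sampled types negative. Use permissive calls only for expression contrasts within carriers. Microglial status is disputed, so check surviving mutant microglia by DNA before filing them as bystanders.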